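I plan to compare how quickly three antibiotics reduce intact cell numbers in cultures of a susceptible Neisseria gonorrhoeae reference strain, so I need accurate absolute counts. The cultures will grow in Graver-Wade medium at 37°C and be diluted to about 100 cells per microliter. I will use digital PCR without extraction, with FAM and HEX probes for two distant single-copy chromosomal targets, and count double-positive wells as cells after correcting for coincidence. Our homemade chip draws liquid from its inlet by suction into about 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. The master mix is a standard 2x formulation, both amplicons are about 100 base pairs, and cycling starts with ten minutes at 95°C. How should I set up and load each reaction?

We would normally premix cells and reagents, but our count depends on both targets staying together until they reach a well. Lysis inside a well is useful, and ten minutes at 95°C should accomplish it. Earlier lysis could separate the targets or scatter one cell's several chromosomes into different wells.

Could that happen in a premix? Gonococci autolyse readily, and master mixes are alkaline and may contain detergent. Assuming two minutes of contact, a 60-minute half-life leaves 0.5^(2/60), or 98%, intact, whereas a five-minute half-life leaves 0.5^(2/5), or 76%. We don't know which applies, so working quickly is no guarantee. Antibiotic-damaged cells may also be especially fragile, which could distort the drug ranking.

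Dead-end wells let us avoid that contact by drawing in cells first and reagents afterward. The risk becomes uneven filling, but that is a chip property we can check beforehand.

Would a small sample suffice? Loading 3 µL gives 3 × 100 = 300 cells, with a counting error of 1/√300, about 6%. Occupancy is 300/2,000 = 0.15 per well, so coincidence is readily correctable, although an unseparated diplococcus will count once.

Let's therefore load sequentially. We dilute in Graver-Wade medium just before use and draw in 3 µL. Without admitting air, we follow with 9 µL containing 6 µL of 2x mix and 3 µL of primers, probes and water, then seal with oil and cycle promptly. I expect this to preserve intact counts better than premixing, with moderate confidence because neither lysis nor filling has been measured.

Before the comparison, we should run dye as the sample to confirm that it spreads evenly among wells, and run a known DNA standard in medium to confirm that amplification tolerates the carryover.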